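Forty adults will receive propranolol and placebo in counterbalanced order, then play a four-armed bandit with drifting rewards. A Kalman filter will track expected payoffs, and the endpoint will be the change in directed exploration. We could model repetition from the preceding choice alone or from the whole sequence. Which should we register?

Practice is the obvious concern, but counterbalancing covers it. More consequential is that the first option dictates how long habits last, and a wrongly dictated relationship leaks into the effects being estimated. Gene-knockdown screens may produce false hits this way when depletion is assumed proportional to generations grown.

Here, older habits draw people towards recently sampled, well-known arms, lowering fitted exploration. Should propranolol loosen those habits, the estimate would rebound, possibly concealing a true decline. Register the second option, because one lag may leave perseveration uncontrolled.

1. Start each arm's choice trace at zero every session. After each trial, move it a fraction α towards 1 if chosen, and otherwise towards 0.
2. Fit hierarchical drug shifts on trace weight, α, exploration and inverse temperature.
3. Provisionally base the exploration bonus on how many different arms have intervened since an arm was chosen, and cross-validate this against Kalman uncertainty.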